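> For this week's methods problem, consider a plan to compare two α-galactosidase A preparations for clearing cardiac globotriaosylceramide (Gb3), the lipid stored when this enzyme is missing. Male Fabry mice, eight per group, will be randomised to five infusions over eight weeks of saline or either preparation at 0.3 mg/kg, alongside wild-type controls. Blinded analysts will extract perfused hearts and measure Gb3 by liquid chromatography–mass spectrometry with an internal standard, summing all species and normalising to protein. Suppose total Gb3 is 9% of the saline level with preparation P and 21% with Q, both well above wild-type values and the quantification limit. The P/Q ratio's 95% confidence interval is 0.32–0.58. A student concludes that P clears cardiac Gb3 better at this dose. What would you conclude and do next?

The claim depends on whether the Gb3 reaching the mass spectrometer represents what remained in the living heart. Infused enzyme first passes through the circulation, where, as is known for lysosomal enzymes, the liver takes much of it. The preparations could differ in specific activity, cardiac uptake or the antibodies they provoke over five infusions. Any of these could explain an advantage for P, but none would undo a comparison made at the same mass dose and schedule.

Within the heart, enzyme generally reaches vascular and interstitial cells more readily than cardiomyocytes, and homogenisation erases that distinction. Could the result reflect only a small, accessible pool? With 91% and 79% of the saline burden gone, both preparations have affected most of the stored lipid. The location of the remainder is unknown, but the student makes no claim about cell types.

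At harvest, blood could bring in lipoprotein-bound Gb3, but perfusion removes most of it. Enzyme already inside cells does come along, raising the possibility that P keeps digesting lipid in the tube. However, efficient Gb3 hydrolysis needs acidic conditions and an activator protein or suitable detergent. Homogenisation dilutes the lysosomal contents and organic extraction stops the reaction, so this is an unlikely source of a twofold difference.

The extracted lipid then faces recovery losses and ion suppression, which the internal standard addresses. Summing species guards against one acyl form giving an unrepresentative answer, and protein content could hardly differ enough between randomised groups to produce this gap. Both values are well above the quantification limit and wild-type levels, so neither is compressed against a floor.

Finally, 9 divided by 21 is about 0.43, and the interval corresponds to 42–68% less residual Gb3 with P. Even its least favourable end is a substantial advantage.

The student's conclusion can be accepted with high confidence: P lowers total cardiac Gb3 more than Q in male Fabry mice at 0.3 mg/kg on this schedule. The next step is to report that result with its ratio and interval.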